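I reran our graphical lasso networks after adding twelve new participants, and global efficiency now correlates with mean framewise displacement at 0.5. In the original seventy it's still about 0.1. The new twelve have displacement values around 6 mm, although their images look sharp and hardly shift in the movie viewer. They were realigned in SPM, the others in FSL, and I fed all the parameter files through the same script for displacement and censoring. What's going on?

Your script is almost certainly reading the SPM columns in FSL order. FSL writes three rotations in radians followed by three translations in millimetres, whereas SPM puts the translations first. The script therefore treats the new participants' translations as rotations and multiplies them by the head radius, usually 50 mm. An ordinary 0.12 mm of movement becomes 6 mm.

The same error would have censored most of their volumes. Networks estimated from so few time points have different sparsity and efficiency, so you get twelve people with both extreme displacement and unusual networks, which is enough to produce your correlation.

To confirm it, open one SPM rp file, where the larger values should be in the first three columns, and count the volumes retained for those twelve. Then reorder their columns as 4, 5, 6, 1, 2, 3 and redo displacement, censoring, nuisance regression and the networks. Correcting displacement alone would leave the damaged networks in place. Expect means of roughly 0.1 to 0.3 mm. If they remain huge, check for a degrees versus radians mistake.

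Afterwards, plot efficiency against displacement, coloured by batch. If the twelve still stand apart, reprocess them through the same FSL pipeline, which is worth doing before publication anyway. Have the script require the source package as an input so this can't recur.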